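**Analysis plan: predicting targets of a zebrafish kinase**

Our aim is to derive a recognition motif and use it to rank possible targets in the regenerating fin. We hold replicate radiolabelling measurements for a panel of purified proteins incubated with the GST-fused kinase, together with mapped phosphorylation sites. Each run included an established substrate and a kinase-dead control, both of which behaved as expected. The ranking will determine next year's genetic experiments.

**Eligibility of substrates.** We will fit the motif only to substrates confirmed without GST. Accepting every reproducible hit could encode the preferences of the fusion preparation, which may label additional proteins while treating the established substrate normally. The dead control cannot distinguish these, because it abolishes both activities. This behaviour is known from one kinase, so we assume no particular error rate.

**Confirmation.** One batch will be divided for cleavage or mock treatment. After removing released GST and protease, we will check integrity and cleavage by gel staining. Both portions and a FLAG-tagged version will be assayed on every hit beside the established substrate, with matched molarities, times and exposures in the linear range.

**Decision rule.** For each form, we will divide hit signal by established substrate signal after background subtraction. Hits with comparable ratios across forms qualify. Those selectively lost on cleavage will be excluded as dependent on the tagged preparation. Loss of both signals will prompt repurification.

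**Reporting.** Ranked targets will remain predictions until tested in fish.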